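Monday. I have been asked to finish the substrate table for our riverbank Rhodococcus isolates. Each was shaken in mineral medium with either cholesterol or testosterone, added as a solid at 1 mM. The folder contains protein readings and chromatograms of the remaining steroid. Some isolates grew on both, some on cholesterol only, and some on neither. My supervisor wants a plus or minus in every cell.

What catches my eye is that every minus would rest on bare powder. I am tempted to trust the testosterone negatives wherever the less soluble cholesterol supported growth, but a strain can manage cholesterol unaided and still need a carrier for testosterone.

I will repeat each negative pair with 1% methyl-β-cyclodextrin and, separately, with 0.1% tyloxapol, after checking tolerance on a known substrate. I need both because either may work where the other fails.

Each condition gets an inoculated flask without steroid and a sterile flask with it. I will subtract the former's protein to get net growth, then extract whole cultures and calculate removal as 1 − (culture steroid ÷ sterile steroid). Reproducible growth with removal in any one condition earns a plus.

Whatever stays negative goes through all three conditions again with an extra growth substrate. Removal or accumulating metabolites there will get their own labels.

The evidence for carrier needs covers few strains, so I cannot guess how many entries will change. Remaining minuses will read "not detected", with the conditions attached.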